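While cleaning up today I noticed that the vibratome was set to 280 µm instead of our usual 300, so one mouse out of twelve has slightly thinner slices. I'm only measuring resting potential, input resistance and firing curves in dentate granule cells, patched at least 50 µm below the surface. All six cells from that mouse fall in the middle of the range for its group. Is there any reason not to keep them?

No, keep them. Granule cells are compact, and at 50 µm or more below the surface, a 20 µm difference in slice thickness is very unlikely to affect resting potential, input resistance or firing. Dendritic damage depends much more on cell depth and cutting angle, and your mid-range values are consistent with that.

Record the difference in your notebook and mention it in the methods, for example, "Slices were 300 µm thick (280 µm for one animal)." Apply your usual quality criteria to those six cells, as you would to any others. There is no need for a replacement mouse or a separate analysis. Just set the vibratome back to 300 before your next prep.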